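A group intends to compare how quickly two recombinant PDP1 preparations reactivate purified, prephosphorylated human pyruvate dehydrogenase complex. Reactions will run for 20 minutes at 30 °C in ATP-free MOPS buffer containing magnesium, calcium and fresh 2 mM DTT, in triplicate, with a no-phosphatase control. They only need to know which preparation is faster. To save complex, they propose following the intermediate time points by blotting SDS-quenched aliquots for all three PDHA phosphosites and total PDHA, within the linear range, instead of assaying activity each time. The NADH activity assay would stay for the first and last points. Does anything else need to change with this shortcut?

A blot needs roughly nanograms to tens of nanograms of PDHA per lane, while a conventional NADH assay generally takes around micrograms of complex, so the saving is plausible even with four antibodies. SDS stops the phosphatase within seconds, which is negligible against a 20-minute reaction. Each aliquot should therefore give a sharp reading of the phosphorylation state at that time.

Little competes with the reaction being measured. Kinase may remain bound to the complex, but without ATP it cannot replace phosphate at a meaningful rate. Magnesium and calcium are supplied equally to both preparations, and MOPS binds little of either. Fresh 2 mM DTT should greatly exceed the protein thiols and easily last 20 minutes at 30 °C, making oxidative loss of activity unlikely. Any dephosphorylation by phosphatase carried along with the complex will appear in the no-phosphatase control.

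The main question is whether phosphate loss tracks reactivation. The three sites are cleared at different rates, and remaining phosphate can keep an E1 unit inactive, so half the signal lost need not mean half the activity regained. That would matter for an absolute reactivation rate, or if only one site were followed. Here both preparations act on the same substrate, all three sites are measured within the linear range, and total PDHA corrects for loading. A preparation that lagged at one site would be visible, as would substantial proteolysis of PDHA. The retained activity assays will show whether dephosphorylation actually restored function, and even if both reactions finish by 20 minutes, the intermediate blots can show which got there first.

For deciding which preparation is faster, the shortcut is sound, and nothing else needs to change.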